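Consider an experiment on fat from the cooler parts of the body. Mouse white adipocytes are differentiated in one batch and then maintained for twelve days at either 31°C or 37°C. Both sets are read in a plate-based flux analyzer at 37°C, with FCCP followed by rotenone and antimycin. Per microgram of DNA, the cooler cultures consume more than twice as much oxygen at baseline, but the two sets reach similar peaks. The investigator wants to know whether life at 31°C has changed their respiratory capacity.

Answering this question requires measuring both groups at 31°C as well. Cool-adapted adipocytes can have a higher maximum that is evident at 31°C and disappears at 37°C. Warming seems to drive them close to their ceiling while also accelerating the controls, although what sets that ceiling is unknown. Because their roughly 2.5-fold basal increase appears at either temperature, a warm assay can falsely suggest that demand has grown at the expense of reserve.

1. Set up four conditions, with both culture groups side by side at each assay temperature.
2. Grow the groups on separate halves of a cut plate and rejoin these for measurement. Normalize to DNA, since cell numbers drift. Replating onto adhesive-coated wells, inverted overnight, gives more even numbers but risks dedifferentiation.
3. Equilibrate without CO2 for about 90 minutes at the assay temperature.
4. Record initial respiration, add FCCP, and finish with rotenone and antimycin. Titrate FCCP in each condition, starting at 1 µM.
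5. Subtract each well's inhibitor-resistant rate from its initial and peak rates to obtain basal and maximal respiration. This background may be higher in adapted cells at 31°C. Spare capacity is maximal minus basal respiration.
6. Compare groups within each assay temperature, and test the culture-by-assay temperature interaction for each parameter. Suspect masking when basal respiration approaches the maximum in warmed cells.
7. Corroborate any gain with the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration in isolated mitochondria, and respiratory complex subunit levels.

Until then, report the basal increase, explain that similar maxima at 37°C may conceal a difference, and leave capacity and reserve undecided. The evidence for masking comes from cultured mouse adipocytes in a single laboratory, so establish its size in your own cells. It does not extend to brief cooling or UCP1-driven thermogenesis.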